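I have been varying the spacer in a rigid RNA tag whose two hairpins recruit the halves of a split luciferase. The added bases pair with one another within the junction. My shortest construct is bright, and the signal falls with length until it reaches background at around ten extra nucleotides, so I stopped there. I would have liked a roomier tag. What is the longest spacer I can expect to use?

Such a decline arises when a growing helix swings one hairpin away from its partner. Two added nucleotides make one pair, so rotation is roughly half the added nucleotides times 33 degrees. You stopped near a half turn, where even flexibly linked reporter halves can fail to meet, so you may not have reached a length limit. Continue in two-nucleotide steps to 24, keeping RNA amounts equal. Expect partial recovery around 18 to 22, near a full turn. Evidence covers only one scaffold family, so check the folds and let your series locate the peak.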